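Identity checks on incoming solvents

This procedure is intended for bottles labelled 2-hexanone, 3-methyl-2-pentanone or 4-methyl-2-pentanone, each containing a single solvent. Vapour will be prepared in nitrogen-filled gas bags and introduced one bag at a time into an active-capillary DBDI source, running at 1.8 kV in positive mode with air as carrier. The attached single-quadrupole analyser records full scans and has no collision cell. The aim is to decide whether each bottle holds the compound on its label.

The water content of the carrier decides whether these ketones stay whole. In humid air all three give mainly MH⁺ at m/z 101, and telling them apart takes collision-induced dissociation. In very dry air they give mostly fragments, in patterns that differ. Behaviour may vary between instruments, so begin by verifying it on ours.

1. Bubble 850 sccm of synthetic air through pure water, in about 1100 sccm total flow, and wait at least 8 minutes. This establishes soft ionisation.
2. Scan a blank and authentic 2-hexanone from m/z 10, then scan each unknown. The low starting mass captures background ions, and the humid spectra confirm molecular mass.
3. Bypass the bubbler with air containing under 5 ppmv water, keep all settings fixed, and let the signal settle. Expect the blank's total ion current to fall more than tenfold and m/z 29 to dominate. This is normal for dry operation.
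4. Rerun 2-hexanone, looking for m/z 101 to give way to 45 and 55. If it survives, check bags and lines for residual water, because the moisture level at which fragmentation starts is not known.
5. Restore humid carrier and confirm that m/z 101 returns. Reversibility ties the change to water.
6. Return to settled dry conditions and record each authentic isomer separately. Very exothermic protonation by N₂H⁺ is the probable cause of fragmentation, but the plasma or interface may contribute energy, so references must come from our own system. Library collision spectra share most major fragments but can differ in intensity.
7. Run each unknown under identical conditions, with blanks between bags, and compare relative fragment intensities. Send suspected blends for gas chromatography, since this approach is unproven for mixtures.

Accept a bottle when its humid spectrum gives the right mass and its dry spectrum matches our reference for the labelled isomer.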